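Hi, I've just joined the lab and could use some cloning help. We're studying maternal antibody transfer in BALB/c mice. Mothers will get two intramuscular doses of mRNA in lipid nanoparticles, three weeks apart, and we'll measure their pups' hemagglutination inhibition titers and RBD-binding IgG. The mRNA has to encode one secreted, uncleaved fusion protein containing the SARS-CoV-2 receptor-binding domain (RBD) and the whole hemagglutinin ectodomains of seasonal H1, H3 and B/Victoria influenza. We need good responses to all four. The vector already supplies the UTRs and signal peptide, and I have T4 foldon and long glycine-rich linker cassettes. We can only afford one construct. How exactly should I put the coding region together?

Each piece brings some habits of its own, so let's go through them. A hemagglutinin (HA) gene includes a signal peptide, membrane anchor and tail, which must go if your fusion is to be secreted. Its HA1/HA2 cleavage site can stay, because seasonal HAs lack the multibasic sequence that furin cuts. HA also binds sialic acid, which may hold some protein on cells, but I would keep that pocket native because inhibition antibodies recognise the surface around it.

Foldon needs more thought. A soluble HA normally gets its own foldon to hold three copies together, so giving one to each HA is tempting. Up to here I have assumed that a properly trimmed antigen, given help to trimerise, behaves the same wherever it sits. General principles give no warning of where that fails, so the next part rests on what has been observed experimentally. A foldon after each HA does work, but order still matters. B/Victoria HA tends to lose potency when anything is fused ahead of it, even across a foldon and a long linker. The influenza A HAs cope with following it, and the RBD is comfortable at the end. The reason is not established and the evidence is limited. Only comparing inhibition titers from mice given different orders would expose the difference, so with one construct you should take the safer order.

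Put the B/Victoria ectodomain directly after the vector's signal peptide, followed by H3, H1, the RBD and a stop codon. Between antigens place a glycine-rich linker, a foldon and a long linker, all in frame, omitting native signal peptides, anchors and tails. Poor expression remains a risk, so confirm full-length secretion from transfected cells before dosing the mothers.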